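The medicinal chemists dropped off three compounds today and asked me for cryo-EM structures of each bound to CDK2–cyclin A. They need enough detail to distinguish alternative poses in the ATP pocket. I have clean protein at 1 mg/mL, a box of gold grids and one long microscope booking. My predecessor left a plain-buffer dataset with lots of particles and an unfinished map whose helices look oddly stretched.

Those helices bother me. If most particles faced the same way, the map would stretch along that direction, and repeating the preparation could leave all three poses ambiguous. I will check the old angular plot first. Could I just tilt? With one view, even 30° leaves half of Fourier space empty.

I would rather get the particles to turn. I need the cyclin B1-like additive peptide, the one with five lysines among 21 residues. For each compound, I will combine ligand, 0.4 mg/mL complex and 200 µM peptide on ice, then plunge grids. Matching samples will omit the peptide, because it has little track record and nobody has established the best dose.

The booking depends on a pilot of 500 or more movies per sample, taken through live 3D refinement. I want well-spread angles, better directional resolution than the control and helices without streaks. Failing that, I will consider removing flexible regions before trying detergent or tilt. Any stray density gets checked against the additive before the chemists see it.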